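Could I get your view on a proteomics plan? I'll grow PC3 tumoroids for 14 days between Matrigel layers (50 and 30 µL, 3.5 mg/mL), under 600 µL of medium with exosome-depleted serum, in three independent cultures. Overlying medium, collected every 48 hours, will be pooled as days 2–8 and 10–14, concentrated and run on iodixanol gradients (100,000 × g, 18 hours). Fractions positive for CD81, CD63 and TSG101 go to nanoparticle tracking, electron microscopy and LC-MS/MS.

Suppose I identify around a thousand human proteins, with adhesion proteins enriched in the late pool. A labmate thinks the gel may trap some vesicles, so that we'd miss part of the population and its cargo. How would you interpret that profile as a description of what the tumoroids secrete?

Let's draw the route a vesicle takes. It leaves a cell, crosses a mesh of laminin and collagen IV, and only then reaches the medium we collect. If the gel were just extra liquid, its 80 µL against 600 µL would hold back about 12%, with little effect on composition. To distort the profile, retention has to be substantial and selective.

So let's estimate it. The upper layer is probably a few hundred micrometres thick, which a 100 nm vesicle could cross in roughly a few hours in water. But Matrigel has openings on a scale that overlaps vesicle sizes, so larger vesicles can be slowed enormously or caged. Vesicles also carry integrins and other proteins that bind laminin and heparan sulfate. Even a fiftyfold slowdown turns hours into days, and binding can hold them longer still. We should therefore expect considerable retention, biased towards large and adhesive vesicles. Our gradient, markers and microscopy only characterise those that escaped.

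Now let's compare early with late. A constant filter might partly cancel out, but growing tumoroids digest the gel, occupy its binding sites and extend towards its surface. Adhesive vesicles could then escape more readily, including some made days earlier. That could enrich adhesion proteins in the late pool without any change in cargo sorting, although a real change is also plausible.

Your labmate is probably right, then. We can read the thousand proteins as the profile of vesicle-enriched material reaching the medium, which is likely a selective subset of what is secreted. To describe secretion more fully, we should harvest parallel gels at days 8 and 14, dissolve them gently in the cold, remove intact cells while checking for lysis, and run the same gradients alongside cell-free gel controls. Late adhesion enrichment across gel and medium combined would support altered secretion, whereas a shift from gel to medium would indicate altered escape.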